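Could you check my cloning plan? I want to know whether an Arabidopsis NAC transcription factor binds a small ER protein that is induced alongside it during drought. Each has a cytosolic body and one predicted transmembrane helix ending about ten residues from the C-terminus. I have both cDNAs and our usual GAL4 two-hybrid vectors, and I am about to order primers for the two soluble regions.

Make the full-length proteins your primary constructs, with GAL4 domains at the N-terminus and the helix, tail and native stop codon retained. Tail-anchored ER proteins can interact selectively in ordinary GAL4 two-hybrid. Removing the anchor can erase the signal, because that region may form the binding surface or position the partners.

Build your soluble versions alongside them. Test intact, singly truncated and doubly truncated pairs in both orientations, with an unrelated tail-anchored ER protein as a stickiness control. The evidence covers few proteins, so let this comparison show whether yours need their anchors.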